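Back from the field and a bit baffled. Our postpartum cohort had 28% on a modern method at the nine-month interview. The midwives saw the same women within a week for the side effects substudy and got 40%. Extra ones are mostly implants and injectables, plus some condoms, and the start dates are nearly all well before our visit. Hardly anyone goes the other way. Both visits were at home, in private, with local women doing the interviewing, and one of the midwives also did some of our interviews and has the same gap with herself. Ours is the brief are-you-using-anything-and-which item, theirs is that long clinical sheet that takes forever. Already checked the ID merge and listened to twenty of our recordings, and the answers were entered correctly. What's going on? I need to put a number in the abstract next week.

My best bet is that your brief question misses real users. The clinical sheet probably asks about each method by name, which can bring out a lot of unreported modern use, even of implants and injectables. Women may not count an old implant or injection as "using anything", especially if they aren't menstruating or having sex yet. The midwife's gap with herself points to the instrument too. Naming methods doesn't have this effect everywhere and can also invite overreporting, so check before trusting the 40%.

The other possibility is that the sheet counts any use since delivery, including lapsed injections and removed implants. Compare the wording today, then recode the discrepant cases as of your interview date: implant still in place, injection still in date (about three months for DMPA), and condom use meeting a stated definition. Drop later starts. If most remain users, your item undercounted.

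To confirm, check clinic cards for about twenty of those women, with their consent, and ask your question followed by method-by-method probes. Ask how they understood the original question, and take care over phoning, since some may be using covertly.

If that holds up, report the recoded figure, probably near 40%: "Modern method use was X% on detailed assessment, versus 28% on a single question." If you can't check in time, give both figures with their sources, and note any change from your prespecified measure. Add the probes for every woman next round, with one reference period, and record spontaneous and prompted answers separately. Remember that earlier rounds using the brief item may also be low.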